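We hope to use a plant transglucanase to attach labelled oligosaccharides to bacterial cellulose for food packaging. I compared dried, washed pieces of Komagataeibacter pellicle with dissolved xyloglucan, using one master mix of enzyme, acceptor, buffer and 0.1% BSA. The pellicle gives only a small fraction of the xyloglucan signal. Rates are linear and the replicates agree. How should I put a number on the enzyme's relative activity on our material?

First find out whether that fraction depends on BSA. At 0.1%, activity on insoluble cellulose can be strongly suppressed, probably because enzyme sticks to fibres and reaches few chains. Linear, reproducible rates cannot exclude this. About 3% can raise it substantially while barely affecting soluble donors, although the evidence is narrow and your pellicle needs its own test.

1. Assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA. Hold temperature constant and use about 20 µl of mix per 20 mg of cellulose throughout. A gain on pellicle alone indicates a surface effect, while gains on both suggest enzyme stabilisation.
2. At each concentration, leave enzyme on pellicle overnight in a humid container without acceptor. Elute in buffer for about six hours and assay the eluate on xyloglucan.
3. Divide that activity by the activity of identically handled enzyme that never touched cellulose. If this recovery rises with BSA, adsorption is supported.
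4. Calculate your ratio at the lowest BSA concentration giving near-maximal pellicle activity, and quote that concentration.

A ratio that is still moving with BSA should not be called donor preference.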